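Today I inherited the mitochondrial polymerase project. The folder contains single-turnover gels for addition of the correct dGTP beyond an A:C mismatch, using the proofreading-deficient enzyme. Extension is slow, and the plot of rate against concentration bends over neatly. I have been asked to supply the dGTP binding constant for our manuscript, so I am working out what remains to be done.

My first instinct is to call the midpoint Kd because chemistry is slow. That assumes rates simply track active-site filling. A second dGTP that weakly binds and hastens incorporation could push the midpoint up severalfold, even tenfold, while leaving the plot neat. That explanation rests on modelling one enzyme with one mismatch, so I must test ours.

My priority is an equilibrium titration. I need a fingers fluorophore that leaves activity and fidelity intact, surplus dideoxy-ended DNA, and points far below the midpoint, corrected for dilution and inner filtering.

Then I will collect stopped-flow rates at unchanging free magnesium and fit kobs = kclose[dGTP]/(Kground + [dGTP]) + kopen. I will compare the opening rate with trapped release, and Kground/(1 + kclose/kopen) with the titrated net Kd.

The missing hydroxyl could mislead me too, so I need normal-primer transients and matched quenches. One global fit must explain everything, with activation included only if simpler models fail and confidence contours support it. Until then, I will write Km in the manuscript.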